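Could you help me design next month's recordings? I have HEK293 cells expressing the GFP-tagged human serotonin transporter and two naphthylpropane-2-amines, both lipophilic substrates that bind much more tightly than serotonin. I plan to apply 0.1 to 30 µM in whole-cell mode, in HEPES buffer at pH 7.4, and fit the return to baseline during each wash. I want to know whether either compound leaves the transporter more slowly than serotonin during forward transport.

A current decaying in plain buffer reflects both release and any rebinding, and washout alone cannot separate them. Your compounds rebind in this system, so the essential step is to end each application with a blocker.

1. Check your rig first, because results differ between labs. At pH 7.4, apply each amine and serotonin at a nearly saturating concentration and tenfold more. Wash into buffer, then repeat with fast, saturating blocker. A tail that vanishes in blocker indicates rebinding.

2. If the current falls at the higher concentration or rebounds on washing, try external pH 5.5. Replace 10 mM HEPES with 10 mM MES and keep the pipette at pH 7.2. Acid gives larger currents and saturating curves, probably because less neutral amine enters the cell to inhibit from inside. Some rebound can remain, and Km can roughly double.

3. Run serotonin at both pH values. Keep the acid only if it helps and preserves that response.

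4. Measure decay with high internal potassium. At pH 5.5, switch from a low, nearly saturating amine concentration, such as 1.5 µM, directly into 100 µM cocaine, completing the exchange within 100 ms. Do this even if the curves now look normal, since acid alone leaves rebinding.

5. Treat serotonin identically and fit single exponentials. The whole apparent rate difference can disappear. Repeat with 15 µM amine, where decay can remain somewhat slower.

6. Report each rate with its ionic conditions. Matching serotonin sets only a lower limit on the off-rate from the inward-facing state. Neither tight binding nor slow peak recovery with high internal sodium validates a slow washout.

If a tail survives cocaine, lower the concentration and pH and confirm the blocker's speed before inferring slow release or a slow conformational step. If cocaine removes it, do not report the buffer decay as an off-rate.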